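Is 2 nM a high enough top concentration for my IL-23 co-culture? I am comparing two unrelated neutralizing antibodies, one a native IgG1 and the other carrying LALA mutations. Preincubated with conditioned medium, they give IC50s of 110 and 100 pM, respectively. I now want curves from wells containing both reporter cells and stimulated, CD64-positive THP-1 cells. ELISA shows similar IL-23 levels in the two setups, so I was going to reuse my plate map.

Start at 200 nM and make twelve threefold dilutions. The native IgG1 will probably remain near 110 pM, but the LALA antibody should land around 1 nM, plausibly 0.5-2 nM. Your present top dose might reach only its midpoint.

Matching ELISA values does not make the assays equivalent. Preincubation lets antibody bind before IL-23 encounters a receptor, whereas live producers keep releasing it right beside the reporters. That seems to cost about tenfold in potency. Native IgG1 recovers the loss by docking on CD64 at the source, so expect it to hold its baseline without beating it.

Add antibody with the stimulus and read at the peak of an antibody-free time course. Fit four-parameter curves with both plateaus, average log IC50s over repeats, and report each antibody's change from baseline alongside their ratio.

Because your clones are unrelated, swap their Fc regions before attributing the gap to Fc. Also check IL-23 transcripts and see whether CD64 blockade weakens the native antibody. The supporting evidence is narrow and the mechanism is inferred, so those controls matter.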